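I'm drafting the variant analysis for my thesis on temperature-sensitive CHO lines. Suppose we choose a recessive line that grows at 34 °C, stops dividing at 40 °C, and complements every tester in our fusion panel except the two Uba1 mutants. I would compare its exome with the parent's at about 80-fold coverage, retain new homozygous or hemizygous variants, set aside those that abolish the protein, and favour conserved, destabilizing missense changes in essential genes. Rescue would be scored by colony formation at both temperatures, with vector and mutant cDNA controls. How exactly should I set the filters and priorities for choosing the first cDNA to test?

The fusion results already carry more information than a genome-wide ranking will. A recessive line that fails to complement both Uba1 mutants most probably has a Uba1 defect. Dominance or a general inability to form viable hybrids is unlikely, because it complements all the other testers.

The remaining issue is whether that defect would survive the filters. Recessiveness implies that no adequate wild-type product is made, whereas the zygosity filter requires that no wild-type sequence is present. Uba1 is X-linked, which makes a single functional copy plausible, but CHO came from a female and has rearranged chromosomes. If this line retains a silent second copy, the causal change would look heterozygous in the exome. Alternatively, two active copies could have become one temperature-sensitive allele and one null. Both would look heterozygous, and the null would also be discarded for abolishing the protein. Coverage of 80-fold would not prevent either loss, and the rescue controls would only reject the wrong candidate afterwards.

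Uba1 should therefore be examined first, retaining every well-supported new coding or splice variant regardless of zygosity, including nulls. Rank a conserved, destabilizing missense change highest as the temperature-sensitive allele, and treat any accompanying null, even one inherited from the parent, as a possible explanation for its exposure. If the call is heterozygous, sequence the line's Uba1 cDNA to establish which allele is expressed. The proposed exome-wide ranking is only a fallback if rescue fails.

The allele arrangement is uncertain, but the gene assignment is strong. Test wild-type Uba1 cDNA first, even if no Uba1 variant passes the original filters, expecting it to restore colonies at 40 °C.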